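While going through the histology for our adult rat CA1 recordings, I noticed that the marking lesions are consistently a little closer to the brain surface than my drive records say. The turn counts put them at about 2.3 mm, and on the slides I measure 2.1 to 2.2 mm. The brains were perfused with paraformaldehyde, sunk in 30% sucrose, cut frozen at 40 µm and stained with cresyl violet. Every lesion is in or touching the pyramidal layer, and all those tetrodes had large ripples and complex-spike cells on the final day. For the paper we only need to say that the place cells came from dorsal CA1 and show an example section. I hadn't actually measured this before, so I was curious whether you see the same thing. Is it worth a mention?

Yes, that's a common finding, and it doesn't need a mention. Your difference is 0.1 to 0.2 mm, or about 4 to 9%, which is well within what you'd expect from shrinkage during fixation, sucrose cryoprotection and staining. Turn counts are also only approximate, because the zero at the brain surface is uncertain and the tissue dimples and drags as the tetrodes advance. A small, consistent offset in this direction is unsurprising.

What establishes the recording site is where the lesions sit in the anatomy. Yours are in or touching the pyramidal layer, and the large ripples and complex-spike cells confirm that independently. There's no need for a correction factor or any more measuring.

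For the paper, I'd do the following:

1. Put a sentence in the methods such as, "Tetrode positions in the dorsal CA1 pyramidal layer were identified by ripples and complex-spike activity, and confirmed by marking lesions in 40 µm sections stained with cresyl violet."
2. Show a representative section with an arrowhead on the lesion, a scale bar and the approximate distance from bregma. Include enough of the hippocampus for readers to recognise dorsal CA1 at a glance.
3. If you quote a depth, give it as approximately 2.3 mm below the brain surface, estimated from drive turns.

When you implant the next rats, keep using your turn counts and the ripples to find the layer, since depths measured on the slides would leave you slightly short.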